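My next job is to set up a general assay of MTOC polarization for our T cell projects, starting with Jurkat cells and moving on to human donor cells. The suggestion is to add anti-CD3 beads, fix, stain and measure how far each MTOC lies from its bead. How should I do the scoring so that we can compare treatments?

I should put the Jurkat cells on flat stimulatory glass and score them there. They can engulf anti-CD3 beads, so I could otherwise count a swallowed bead as a synapse. I'll take stacks of random fields and score every cell, at least 70 per treatment, requiring a centered MTOC at the glass in both side views. A non-activating adhesive surface will give me any cutoff I need.

Donor cells can engulf beads too, and I can't assume bigger beads will stop them. Before trusting any bead distances, I'll fix the cells and stain the beads' mouse antibody with fluorescent anti-mouse IgG before permeabilizing. Free beads should light up, while enclosed ones won't. With an actin stain and z-stacks, I can sort 50–100 contacts per treatment into external, deeply wrapped and enclosed.

Simply dropping lots of cells could leave me with an unrepresentative sample. I'll keep beads only where uptake is rare and similar across treatments, scoring the external ones and reporting what I excluded. Everything else goes on glass.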